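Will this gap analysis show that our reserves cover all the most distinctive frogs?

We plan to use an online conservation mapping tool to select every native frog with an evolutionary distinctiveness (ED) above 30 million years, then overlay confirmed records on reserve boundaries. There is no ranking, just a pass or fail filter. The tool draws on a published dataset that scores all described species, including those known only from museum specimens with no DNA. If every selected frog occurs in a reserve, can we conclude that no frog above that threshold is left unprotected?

Export the scores for all your native frogs before filtering, and separate those calculated from a tree from those that were imputed. Until you have checked the second group, the plan won't support your conclusion. A threshold awards places just as a ranking does, and an underestimated frog outside the reserves would never appear on your map.

Scores from incomplete trees can hold up, but imputed ones carry their method's bias. For amphibians missing at random, genus or family means overshoot by roughly two fifths, while sharing relatives' ED undershoots by about 30–50%. A hybrid averages close to the right value but still errs for single species. Results vary from lab to lab, and your museum species are hardly a random sample, so check the frogs themselves.

1. Trace the tool's source and identify its imputation method. Keep imputed species under review even if they score well under 30.
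2. Get taxonomically complete dated trees based on the best-sampled phylogeny. Retain foreign relatives, because they share branches with your frogs. PASTIS with MrBayes is one option for estimating where unsequenced species go.
3. For each frog, add up L/n from root to tip, with L the length of each branch and n its number of descendant species. Apply your threshold to the median across trees.
4. Set the new values against the tool's for both groups, particularly for frogs that now have sequences. If just the imputed group changes, reassess those species. If both change, look into dating, sampling and taxonomy.
5. If you can't recalculate, seek independent evidence. A reliably dated split from the closest living relative more than 30 million years ago puts a frog over the threshold, since its terminal branch alone is enough. A more recent split does not by itself put it under.

Run the overlay on the qualifying frogs plus any still undecided. Claim full coverage if all of them occur in reserves, and otherwise name the gaps, listing the undecided species as unresolved.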